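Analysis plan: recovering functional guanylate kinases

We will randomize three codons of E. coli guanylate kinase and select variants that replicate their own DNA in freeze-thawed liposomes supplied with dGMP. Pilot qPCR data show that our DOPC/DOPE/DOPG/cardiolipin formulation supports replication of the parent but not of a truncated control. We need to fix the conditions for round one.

Nucleotide products can feed neighboring liposomes despite their charge, even with genotypes housed separately. We will therefore start with 30 mol% cholesterol to reduce permeability, treating that level as provisional.

Parent and truncated templates will be encapsulated separately, then incubated alone and mixed 1:1 after the last thaw, with external DNase. Specific qPCR will give amplification as E^(Ct_start − Ct_end), where E is the per-cycle factor. Greater truncated-template amplification in the mixture indicates cross-feeding. Comparing replicates with and without cholesterol, we will adopt the membrane with the best parent-to-truncated amplification ratio and sufficient yield.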